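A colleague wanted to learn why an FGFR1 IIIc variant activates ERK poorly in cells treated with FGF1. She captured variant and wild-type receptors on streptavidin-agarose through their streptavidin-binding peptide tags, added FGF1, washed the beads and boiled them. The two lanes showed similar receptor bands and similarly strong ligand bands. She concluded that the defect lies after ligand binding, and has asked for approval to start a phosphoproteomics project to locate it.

The project should wait, because this blot has not excluded a binding defect. Streptavidin-agarose can itself retain plenty of FGF1, which would make the lanes match whatever the receptors did. How widely this occurs is uncertain, but she can check her own resin by incubating it with FGF1 alone.

She should repeat the comparison with FGF2, whose higher positive charge is no reason to avoid it. Each sample, including an equal portion of empty resin, needs 5 µg for an hour at 4°C, washes in lysis buffer containing 0.3% Nonidet P-40 and then PBS, and elution in Laemmli buffer. Provided the empty resin is much cleaner than wild type, she can compare (sample FGF2 − empty-resin FGF2) / captured FGFR1.

A downstream defect becomes plausible if the receptors still match at lower, nonsaturating doses and the variant reaches the cell surface. A receptor trapped inside cells may bind perfectly well after lysis. Her FGF1 stimulation data involved no resin and are unaffected.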